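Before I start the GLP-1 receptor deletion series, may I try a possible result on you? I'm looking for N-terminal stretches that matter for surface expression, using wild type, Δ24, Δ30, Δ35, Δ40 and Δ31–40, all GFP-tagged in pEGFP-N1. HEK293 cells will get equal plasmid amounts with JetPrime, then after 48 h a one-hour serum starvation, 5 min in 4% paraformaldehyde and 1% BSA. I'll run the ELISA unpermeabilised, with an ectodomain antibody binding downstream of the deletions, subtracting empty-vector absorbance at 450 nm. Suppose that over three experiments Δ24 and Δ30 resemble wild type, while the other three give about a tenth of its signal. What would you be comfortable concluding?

In an unpermeabilised ELISA, the antibody reaches receptor on the outside of the cell, and five minutes of paraformaldehyde should leave the membrane largely intact. Your epitope lies downstream of every deletion, so all the constructs retain it. After empty-vector subtraction, the signal is therefore a reasonable measure of surface receptor per well.

Could the three low constructs simply have transfected badly? With the same backbone, promoter and DNA amount, I'd expect differences of tens of percent, perhaps twofold as a rough allowance. You would need a tenfold shortfall across three experiments, falling on exactly the three plasmids that lack the same stretch of sequence. That isn't a credible accident of transfection. The deletions could make the protein fold poorly and be degraded, but that would be a real way in which those residues matter for surface expression, which is what you're asking.

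The pattern itself is quite informative. Δ24 and Δ30 behave normally, so the residues they remove are dispensable here. The signal collapses when the deletion extends to 35, and going on to 40 costs nothing further that you can detect. Δ31–40 then shows that losing this region is enough even when the upstream sequence is present. The stretch missing from all three low constructs is 31–35. You can't tell whether 36–40 matters independently, because you never remove it alone.

I'd be comfortable concluding that residues 31–40 contain a sequence needed for normal surface expression in HEK293 cells, with 31–35 particularly implicated, and that its loss reduces the surface signal by about 90%. If you later want the mechanism, the GFP tag lets you see whether the receptor accumulates inside the cell or is present in smaller amounts overall.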